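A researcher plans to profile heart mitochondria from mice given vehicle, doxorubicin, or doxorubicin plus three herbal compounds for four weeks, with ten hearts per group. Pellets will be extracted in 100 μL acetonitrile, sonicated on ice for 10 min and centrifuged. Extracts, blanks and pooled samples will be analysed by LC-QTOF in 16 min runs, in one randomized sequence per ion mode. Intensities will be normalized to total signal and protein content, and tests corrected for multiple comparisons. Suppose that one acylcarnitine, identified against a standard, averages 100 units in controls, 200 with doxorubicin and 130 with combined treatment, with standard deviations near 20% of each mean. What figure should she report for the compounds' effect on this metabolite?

The acylcarnitine starts in heart mitochondria, and some may leak out or be metabolized during isolation. Acetonitrile then extracts a fraction, leaving the rest with the precipitated protein, while brief, cold sonication should cause little hydrolysis. With identical handling, these losses should be broadly proportional and cancel in ratios, so the result describes the pool retained in isolated mitochondria.

At the ion source, response can drift over a sequence lasting ten hours or so. To create this effect, however, it would have to lower the combined-treatment signals by about 35% relative to the doxorubicin signals. Randomization spreads drift across groups, making it mostly scatter already included in the 20% standard deviations, and the pooled injections would reveal a large trend. Normalization would likewise need a large group-specific shift in its denominator, which nothing here suggests.

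The final difference is 70 units, with a standard error of about 15, giving a t value near 4.6.

She should report that the compounds lowered this acylcarnitine by 35% relative to doxorubicin alone, with a rough 95% confidence interval of 22–46%, alongside the adjusted p value. Equivalently, they prevented 70% of the doxorubicin-induced rise, leaving the mean 30% above control.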